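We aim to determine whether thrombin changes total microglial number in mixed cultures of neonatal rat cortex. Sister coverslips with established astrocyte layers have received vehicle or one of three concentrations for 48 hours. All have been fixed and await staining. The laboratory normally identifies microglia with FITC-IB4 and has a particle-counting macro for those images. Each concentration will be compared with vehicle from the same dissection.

Totals will be counted from Iba1 staining, with one cell recorded for each nucleus in a positive cell body. IB4 can leave ramified microglia indistinguishable from astrocytes, and relaxing the threshold brings in both. Vehicle wells would probably be undercounted most, so any rounding caused by thrombin could masquerade as proliferation.

Sister coverslips will be processed in one batch with rabbit anti-Iba1 overnight at 4°C, titrated from 1:800 on untreated cultures. A Cy5 secondary, a nuclear stain and FITC-IB4 in calcium-containing buffer will follow. Ten or more fields per culture will be imaged at random coordinates with identical exposures.

The macro will count only the round, IB4-bright subset, using limits calibrated against coded manual scores. For each concentration, we will report Iba1-positive density and the percentage of Iba1-positive cells in that subset. A higher percentage at unchanged density will be read as a change of state.

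Since the lectin's shortfall has been described only qualitatively, we will estimate it in vehicle wells by scoring with Iba1 hidden and then displayed.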